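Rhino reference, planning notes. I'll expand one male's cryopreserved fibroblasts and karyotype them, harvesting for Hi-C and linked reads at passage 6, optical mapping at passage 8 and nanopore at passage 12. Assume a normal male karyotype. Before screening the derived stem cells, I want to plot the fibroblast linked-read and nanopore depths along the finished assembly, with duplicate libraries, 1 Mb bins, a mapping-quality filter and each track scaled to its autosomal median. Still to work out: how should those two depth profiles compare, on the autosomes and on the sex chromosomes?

Both tracks sample the same male genome, so after scaling to the autosomal median they should mainly report copy number. Two copies give 1 and one copy gives 0.5, whatever the total yield.

One possible difference is that the linked reads come from passage 6 and the nanopore reads from passage 12, leaving time for an abnormal clone to expand. But a single-copy autosomal gain or loss in 10% of cells moves depth by only 0.05, and a shift of 0.25 needs half the culture. Given a normal karyotype and only six intervening passages, that is unlikely. Small changes aren't excluded, but they wouldn't alter the overall profile.

The platforms also differ in how they handle sequence. Linked reads have more GC bias and lose more alignments to the mapping-quality filter in repeats. Averaging over 1 Mb reduces this to modest ripples across most of the genome, but it can remain large around centromeres, segmental duplications and the repetitive Y. Duplicate libraries will reproduce those dips, so reproducibility alone doesn't make them deletions.

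The pseudoautosomal region depends on how you assemble it. If it is represented once, reads from both X and Y give a depth near 1. If it appears on both chromosomes, ambiguous reads may be filtered out, so mask the Y copy before mapping.

You should see two largely flat, overlapping profiles, at about 1 on the autosomes and about 0.5 on the X-specific and uniquely mappable Y-specific sequence, with the singly represented pseudoautosomal region near 1. Expect the Y to be noisier, especially in the linked reads, and collapsed repeats to give local spikes. That is a suitable baseline for screening the stem cells, ideally using the track from the matching platform. Only a broad, sustained difference across well-mapped sequence would make me suspect a change in culture.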